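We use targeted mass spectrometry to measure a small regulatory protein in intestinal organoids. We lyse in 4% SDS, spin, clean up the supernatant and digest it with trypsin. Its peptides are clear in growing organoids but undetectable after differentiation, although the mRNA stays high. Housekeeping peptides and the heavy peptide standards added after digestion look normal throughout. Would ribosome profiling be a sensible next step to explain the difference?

Test extraction before profiling ribosomes. SDS does not guarantee full recovery, and neither housekeeping peptides nor standards added afterward show whether your target dissolved. Lyse equal pellets from both states with and without 300 mM NaCl, sonicating and heating identically. Remove salt and detergent, digest, and compare target-to-standard ratios. If salt reproducibly raises the signal, use it throughout, since your missing protein may simply be scarce. Support for this comes from qualitative blotting of one protein, so your own comparison must decide. If nothing changes, keep your buffer and proceed.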